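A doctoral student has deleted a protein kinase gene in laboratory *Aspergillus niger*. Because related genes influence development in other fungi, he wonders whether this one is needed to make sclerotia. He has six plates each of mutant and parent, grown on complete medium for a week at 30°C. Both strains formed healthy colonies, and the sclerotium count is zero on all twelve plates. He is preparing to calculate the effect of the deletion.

Let the parent average P sclerotia per colony and the mutant retain a fraction f of that output. The mutant then averages M = fP. On ordinary media P is essentially zero, so M is zero for any f between zero and one. Replication cannot recover f. The experiment must first make P large.

To do that, spread 25–100 conidia per plate on malt extract agar containing 1% (v/v) Triton X-100, and incubate for six days at 30°C. The base must change too, because the detergent fails to induce on complete or minimal medium. Pour detergent-free malt plates as controls.

Obtain P and M by dividing the sclerotia on well-separated colonies by the number of those colonies. Since induction varies, calculate f = M/P within each of about three independent runs, with both strains sharing a medium batch.

Stunting or delay could also lower M, so record colony size on Triton and recount on day 14. The evidence is qualitative, so take expected counts from your own parent. The ratio describes Triton-induced formation specifically.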